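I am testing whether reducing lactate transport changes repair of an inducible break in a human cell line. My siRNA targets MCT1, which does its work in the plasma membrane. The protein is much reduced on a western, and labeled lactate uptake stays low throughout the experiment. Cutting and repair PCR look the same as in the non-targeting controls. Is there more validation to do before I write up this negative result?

A western reports the total pool of a protein, so it can overstate depletion at a small site that recruits what remains. That matters when the target works on chromatin at the break. A few surviving molecules might supply the site, and you would need to follow occupancy and a local substrate mark throughout repair before interpreting a negative result.

Your target works in the plasma membrane. Your hypothesis involves no pool of MCT1 at the cut, so ChIP there would tell you nothing useful. The uptake assay already measures the function you meant to reduce, where it happens and over the relevant period.

Go ahead with the ordinary analysis. Normalize repair to initial cutting in each independent transfection, estimate the difference from the non-targeting control at each time, and give confidence intervals. Show the western and uptake data alongside the curves. If the intervals are narrow enough to exclude a defect you would care about, report that lowering lactate transport by the measured amount did not appreciably change repair at this site.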